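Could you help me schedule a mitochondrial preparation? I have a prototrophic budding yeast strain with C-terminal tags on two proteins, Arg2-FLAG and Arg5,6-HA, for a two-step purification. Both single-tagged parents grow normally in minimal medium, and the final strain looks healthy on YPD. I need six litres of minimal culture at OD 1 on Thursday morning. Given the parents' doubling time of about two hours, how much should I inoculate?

Don't schedule from the parents' doubling time, because your flasks may stay almost clear. These two proteins each tolerate a C-terminal tag, but tagging both can cause arginine auxotrophy, which YPD hides. Cleavage of Arg5,6 should leave the kinase that binds Arg2 untagged, yet that does not protect the pair. Assume an arginine requirement for now.

1. Wash untagged, single-tagged and double-tagged cells, including independent isolates.
2. Spot tenfold dilutions from OD 0.5 on YPD, minimal medium, and minimal medium with 1 mM arginine. Failure of only the double on minimal medium, rescued by arginine, identifies the problem.
3. In a small minimal culture, count doublings as log2(final OD / starting OD). Redilute, since reserves might support one or two.
4. If growth continues, measure this strain's doubling time and inoculate at target OD / 2^(hours / doubling time), allowing for lag.

Otherwise, move or change a tag and retest. Adding arginine would give you biomass with a defective, repressed pathway. The evidence is limited to plates in one background, and which pair fails can change with genotype, so test the exact strain you will harvest.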